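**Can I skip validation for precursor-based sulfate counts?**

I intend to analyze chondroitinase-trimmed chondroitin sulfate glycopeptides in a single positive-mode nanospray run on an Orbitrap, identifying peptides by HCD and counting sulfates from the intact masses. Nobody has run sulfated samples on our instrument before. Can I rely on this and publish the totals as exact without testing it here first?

**Best answer**

No. Without a test, you can publish them as minimums.

Your design is workable. In nanospray on an Orbitrap Fusion, trimmed chains of 6 to 18 sugars largely keep their sulfates through ionization. The heavy loss comes in HCD, once the precursor has been measured, which is why intact masses give the count and fragments give the peptide. However, that limited loss has not been established across instruments and source settings, and a molecule that drops a sulfate in your source weighs the same as one that never had it.

The test starts with data you will already have. Fit each precursor within 10 ppm, deduct any phosphate, and plot chromatograms for pairs separated by 79.9568 Da. Where the lighter member is minor or has its own retention time, accept the count. Where it is substantial and coelutes, inject again with a softer source. A steady share points toward a real glycoform, so the count stands. A shrinking share means you should label the first counts as minimums and adopt the softer settings.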